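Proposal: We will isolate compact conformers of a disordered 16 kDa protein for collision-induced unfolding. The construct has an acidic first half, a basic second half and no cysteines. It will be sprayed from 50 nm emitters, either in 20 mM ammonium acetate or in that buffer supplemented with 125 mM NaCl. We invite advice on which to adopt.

Review: Most readers will fear signal suppression by NaCl, but emitters this narrow cope with physiological salt.

My concern is that the supplement is treated as scenery. A component that far outnumbers the sample can loosen the interactions on which a measurement relies. Thus certain antibodies label plant cell walls poorly in high-salt buffer, probably through weakened binding.

Here the vulnerable interaction is between the protein's two halves. Salt would screen it, and you could lose nearly all the compact precursors.

Adopt the first option. Raising ionic strength moves such chains towards higher charge and extended conformations, and sodium adducts do not offset this. Extra ammonium acetate acts in the same direction, so stay near 20 mM. Use gentle source settings, measure mobility for every charge state, and confirm that your intense, low-charge precursor is compact before unfolding it.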